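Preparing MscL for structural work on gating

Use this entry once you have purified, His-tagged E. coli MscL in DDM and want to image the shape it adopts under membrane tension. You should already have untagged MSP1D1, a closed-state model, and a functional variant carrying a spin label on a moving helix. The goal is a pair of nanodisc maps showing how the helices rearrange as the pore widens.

1. Choose DSPC and keep assembly far below its melting point of about 55 °C. This favors flattened, expanded channels. Picking DMPC for its thinner bulk bilayer leaves them closed, even with cold detergent removal. Use DOPC for the closed partner.
2. Bring each lipid into buffer with 20 mM cholate and 0.05% DDM, then mix channel, scaffold and lipid in a 1:1:80 molar ratio. Avoid topping up, because lipid scarcity may supply the tension, although this is unconfirmed.
3. Wait 40 minutes at room temperature and leave with adsorbent beads overnight at 4 °C. Nickel affinity then selects occupied discs.
4. Verify each condition by DEER to avoid wasting microscope time. Compare unit-sum measured (P) and simulated closed (Q) distributions. Relative to DOPC, Σ√(PQ) should reproducibly fall and Σ|F_P − F_Q|Δr should rise, where F is the running sum and Δr the bin width.
5. Record abundant movies and start classification without symmetry, since expanded particles vary.
6. Confirm increased deuterium uptake near the pore entrance. Report expansion only, as full opening requires a pore nearly 30 Å across.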